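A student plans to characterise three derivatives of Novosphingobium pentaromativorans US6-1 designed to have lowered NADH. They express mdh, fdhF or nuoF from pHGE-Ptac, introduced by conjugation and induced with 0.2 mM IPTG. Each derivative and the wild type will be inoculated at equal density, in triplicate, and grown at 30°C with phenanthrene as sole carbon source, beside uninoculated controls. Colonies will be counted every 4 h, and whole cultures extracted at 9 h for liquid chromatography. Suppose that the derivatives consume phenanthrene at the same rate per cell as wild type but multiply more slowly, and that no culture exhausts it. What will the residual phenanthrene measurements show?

At 9 h, all three derivatives will have more phenanthrene remaining than the wild type. The uninoculated controls will retain the most.

The amount consumed is the rate per cell multiplied by the area under the curve of cell number against time. All cultures start at the same density and have the same rate per cell, but the derivatives multiply more slowly, so they accumulate fewer cell-hours and remove less substrate. Since no culture runs out, that difference is still present at sampling. Extracting whole cultures recovers phenanthrene that is undissolved or stuck to cells, and the controls account for abiotic loss.

The slow growth could reflect the burden of carrying a plasmid and overproducing an enzyme, as well as lowered NADH. That does not alter the prediction, because fewer cells consume less whatever has slowed them. Dividing the phenanthrene lost, relative to the controls, by the cell-hours estimated from colony counts should give about the same value for all four strains, with the slowest grower leaving the largest residue.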